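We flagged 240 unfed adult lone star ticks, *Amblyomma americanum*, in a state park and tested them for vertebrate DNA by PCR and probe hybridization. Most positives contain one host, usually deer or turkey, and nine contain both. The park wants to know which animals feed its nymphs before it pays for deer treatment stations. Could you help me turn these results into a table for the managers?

Label every detection "larval or nymphal meal, stage unresolved." Larval host DNA can survive two molts, may turn up about as often as nymphal host DNA, and sometimes appears alone. A turkey-only adult could therefore have fed on turkey as a larva. Keep both hosts in your nine mixed ticks if negative controls are clean and cross-hybridization is excluded. To identify nymphal hosts, collect nymphs from animals. The evidence comes from limited laboratory work on *Ixodes ricinus*, and labs disagree, so check your species using adults reared on different blood at each stage.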